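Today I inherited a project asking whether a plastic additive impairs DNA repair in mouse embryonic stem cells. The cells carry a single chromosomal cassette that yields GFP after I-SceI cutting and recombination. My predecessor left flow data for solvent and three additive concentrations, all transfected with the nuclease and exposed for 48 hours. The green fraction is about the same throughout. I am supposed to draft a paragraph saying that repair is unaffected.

I can't write that yet. Every sample received nuclease, so I cannot distinguish unchanged repair from reduced repair topped up by additive-induced fluorescence. I will repeat solvent and each concentration for 48 hours, with and without I-SceI. If the uncut cultures stay level, the paragraph stands. If they brighten appreciably relative to the cutting-dependent signal, I will mark the data as confounded, since subtraction gives only an estimate. I will then measure repair using pre-cut, non-replicating plasmids against equally treated intact controls, remembering that plasmids cannot prove what happens in chromosomes.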